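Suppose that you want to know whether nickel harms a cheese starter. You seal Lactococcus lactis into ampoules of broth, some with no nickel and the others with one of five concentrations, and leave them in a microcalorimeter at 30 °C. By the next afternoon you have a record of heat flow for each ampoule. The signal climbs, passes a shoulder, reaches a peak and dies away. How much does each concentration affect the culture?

You may want to fit an exponential to the first climb and stop there. But that slope mixes two things, how fast cells grow with plenty of food and how well they use a limited supply. One can rise while the other falls. And after the shoulder, the cells are in another metabolic phase, which may be far more sensitive. So we need both quantities for every phase.

First, integrate the heat flow P to get cumulative heat H, and plot P against H. Delays vanish, and exponential growth becomes a straight line.

Second, cut the curve into consecutive phases, guided by peaks and shoulders. Don't sum them, and don't reset H. Leave out transitions and the late stress tail.

Third, describe each phase by P = r0·H·(H0 − H)/(H0 − H + Hf). Here r0 is the maximal rate, H0 the extrapolated heat at nutrient exhaustion, and Hf the half-saturation constant. Larger Hf means lower apparent affinity. For a sizeable inoculum, add its heat equivalent to the leading H.

Fourth, read the peak (Hm, Pm) and scan s between 0.5 and 1, calculating H0 = Hm/s, r0 = (Pm/Hm)·s/(2s − 1) and Hf = Hm·(1 − s)²/[s(2s − 1)]. Try neighboring peak coordinates too, and keep the smallest residuals.

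Fifth, check the fit. You want a residual standard deviation below about 1.5% of peak power, and a first-phase initial slope matching r0·H0/(H0 + Hf). Vary the range and peak height. Near s = 0.5 you cannot separate r0 from Hf, and phases peaking before H0/2 should stay unfitted.

Finally, for matching phases, plot y = x·r0,dose/r0,control against x = Hf,control/(Hf,control + Hf,dose), joining increasing doses. The control sits at (0.5, 0.5). Straight down means a lower maximal rate, toward the origin means lower affinity, sideways means compensation, and upward means stimulation.

Report both coordinates for each phase, and attach a phase and quantity to any IC50. Remember that apparent affinity proves no mechanism, and that this approach rests on few traces, so run replicates.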